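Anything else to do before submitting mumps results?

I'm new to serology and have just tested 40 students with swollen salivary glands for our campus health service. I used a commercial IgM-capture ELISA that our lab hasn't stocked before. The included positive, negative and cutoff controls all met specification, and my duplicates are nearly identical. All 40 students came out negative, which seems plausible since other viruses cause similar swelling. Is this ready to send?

Best answer: Not yet. You need to see a real mumps IgM serum read positive in the same run.

A student's well turns color through a chain of capture antibody, mumps IgM, antigen, biotinylated detection antibody and streptavidin-enzyme. Certain kits make their positive and cutoff controls from biotinylated IgM, which needs neither antigen nor detection antibody. If one of those goes bad, you get perfect controls, tidy duplicates and 40 negatives, whoever has mumps. There is little evidence on how many kits are built this way.

Here is what I would do:

1. Look up the controls' composition. If it is vague, run them normally and again without antigen and detection antibody. Color under both conditions means they don't test those reagents.

2. Request 8 to 10 confirmed sera from a reference lab, including negatives and weak and strong positives. Screen this kit and each later lot with them, beside a working lot when possible. Twofold dilution endpoints help show subtler differences, though so few sera cannot establish sensitivity.

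3. Rerun your students with a known negative and a weak, reproducible positive, and include both from now on. Strong positives can conceal a partial failure. If the weak one isn't positive, the run fails regardless of the insert. Hold the results and use another validated test or send the samples out.

4. Keep a chart of that serum's OD and OD/cutoff, labeled by run and lot. After repeated good runs, draw limits three standard deviations either side of the mean.

5. Should a lot fail, exchange reagents singly with a good lot to find the culprit, strictly for troubleshooting. Contact the maker, repeat affected samples and revalidate changed components.

Even a working plate can miss someone sampled before IgM develops, and these checks say nothing about cross-reactions with related viruses.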